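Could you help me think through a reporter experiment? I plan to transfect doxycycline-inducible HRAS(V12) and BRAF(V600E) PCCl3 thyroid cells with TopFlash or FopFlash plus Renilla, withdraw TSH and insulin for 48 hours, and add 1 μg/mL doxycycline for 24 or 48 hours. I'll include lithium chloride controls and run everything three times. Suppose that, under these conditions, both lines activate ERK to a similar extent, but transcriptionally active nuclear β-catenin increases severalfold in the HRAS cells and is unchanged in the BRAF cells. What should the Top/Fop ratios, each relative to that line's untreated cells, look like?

The obvious expectation is that Top/Fop rises in the HRAS cells and stays near 1 in the BRAF cells. TopFlash responds to β-catenin acting through TCF/LEF sites, while FopFlash, with those sites mutated, corrects for general effects on transcription.

A flat BRAF result could mislead if that line simply delivered a weaker oncogenic signal. For that to explain the difference, though, BRAF would have to be underperforming on its main output, and you have specified similar ERK activation in both lines. Comparing each line with its own untreated cells also accounts for different baselines, and lithium chloride, which should raise the ratio in both, checks that the BRAF cells can give a reporter response.

So the straightforward prediction holds. Expect roughly a severalfold increase with HRAS(V12), though not necessarily the same fold change as nuclear β-catenin, and about 1 with BRAF(V600E), at whichever time points that β-catenin difference is present. This would indicate that ERK activation at this level is insufficient to drive β-catenin/TCF transcription, and that HRAS supplies an additional signal.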